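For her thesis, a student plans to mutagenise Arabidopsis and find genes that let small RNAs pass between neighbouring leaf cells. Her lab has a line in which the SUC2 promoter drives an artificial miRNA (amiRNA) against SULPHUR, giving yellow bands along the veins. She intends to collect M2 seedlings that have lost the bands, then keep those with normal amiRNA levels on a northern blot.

**1. Which mutants would she overlook?**

She could miss those with defective secondary plasmodesmata, the channels that form across existing walls. RNA made in companion cells enters sieve elements, mostly through primary plasmodesmata, and unloads in young leaves. The bands partly reflect this delivery, so they can stay obvious even when local movement is seriously impaired.

**2. How should she build and score the screen?**

She should express the amiRNA from the epidermal ATML1 promoter. The epidermis has little chlorophyll and joins the mesophyll through secondary plasmodesmata, so visible bleaching requires crossing them.

From several single-locus lines, she should pick a fertile one with clearly pale blades and green veins. To validate it, she should express tagged P19, which sequesters small RNA duplexes, from the mesophyll CA1 promoter. This should reduce bleaching, while binding-defective P19 should not.

She can then mutagenise and seek partial regreening across the blade, comparing chlorotic area divided by rosette area with the parent. Complete suppression is unlikely because enzymes are redundant and severe defects are lethal. Evidence for the design is limited and its hit rate unknown, so crossing candidates into both reporters is a useful check.

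**3. Should she reject a greener plant with less amiRNA?**

She should not reject it yet, because movement mutants can also accumulate less. She should compare its mesophyll/epidermis amiRNA ratio with the parent's, ideally including a hemizygous reporter as a low-dose control. A lower ratio suggests impaired movement.

She should then require unchanged AGO1 loading and look for target mRNA that stays at parental levels in the epidermis but rises in whole leaves. Less amiRNA captured by mesophyll P19, normalised to miR159, shows reduced arrival. Finally, carboxyfluorescein movement across the leaf and plasmodesmal counts between layers test whether the defect affects general connectivity.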